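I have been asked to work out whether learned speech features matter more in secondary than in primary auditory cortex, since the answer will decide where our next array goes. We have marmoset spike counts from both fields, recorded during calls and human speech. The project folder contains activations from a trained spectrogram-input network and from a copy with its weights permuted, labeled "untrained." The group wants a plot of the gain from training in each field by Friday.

Both gains depend on what I subtract, so I need to settle that first. The permuted copy still has weights of trained size. In random positions, these can wipe out sound information that small initial weights would preserve, probably through saturation. I cannot assume that this loss cancels between fields. If one field depends more on the lost detail, it will seem to benefit more from learning.

First, I will construct the architecture afresh with its default initialization, using five seeds. No trained weights or stored normalization statistics get loaded, and the fixed preprocessing stays as it is.

Second, I will predict each neuron from those networks and directly from their input spectrogram, with identical lags, folds and regression. The early layers should roughly tie with the input. If they are far worse, I will stop and inspect the activations for saturated or silent units before comparing fields.

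Third, I need a strong acoustic reference. I will choose it on validation data, including a cochleagram and a log-mel spectrogram among the candidates, because uncompressed amplitudes are too easy to beat. The fresh networks may fairly trail the winner if their own input is a poorer representation.

Fourth, I will compute each neuron's trained score minus its mean fresh score, and plot that by field with the acoustic reference alongside. I should be prepared for small gains, since this network is handed a spectrogram.

Finally, I will split the gap to the existing copy: trained − permuted = (trained − fresh) + (fresh − permuted). The last term reflects only the choice of control. Direct evidence on its size is limited, and it depends on the sounds, so I will calculate it separately for calls and speech. If it is near zero throughout, either control gives the same answer. My advice about the array will rest on the first term.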